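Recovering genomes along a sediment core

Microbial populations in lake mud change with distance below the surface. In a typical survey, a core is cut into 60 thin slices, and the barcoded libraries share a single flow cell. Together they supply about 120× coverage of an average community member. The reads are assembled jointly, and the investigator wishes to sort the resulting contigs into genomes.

Most people would first give all 60 coverage columns to CONCOCT. At 2× per slice, however, noise and pseudocounts distort its logarithmic profiles. For that tool, sequence 10–20 contrasting slices more deeply, keeping their coverages separate. To retain every slice, fit a multinomial mixture, assigning contig i to the genome k maximizing π_k ∏_j a_kj^x_ij. Here x_ij counts reads in slice j, π_k is the fitted genome weight, and a_kj is its fitted share in that slice. Findings vary between laboratories, so compare both options on simulated reads first.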